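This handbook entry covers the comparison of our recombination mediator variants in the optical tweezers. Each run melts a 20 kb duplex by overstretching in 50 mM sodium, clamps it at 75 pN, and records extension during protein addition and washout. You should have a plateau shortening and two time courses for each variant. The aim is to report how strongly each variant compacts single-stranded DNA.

1. Calculate the shortening possible without compaction. The peeled strand usually stays attached, and protein that couples it to the taut strand can halve the load on that strand. Evaluate x(F) − x(F/2), where x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Fit bare ssDNA for the parameters. Typical values (L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN, kT = 4.11 pN·nm) give about 0.05 nm/nt.

2. Compare each plateau with that figure. A match favors coupling, and less could mean partial coupling, so ranking plateaus might only rank bridging ability.

3. Repeat at 75 pN in the same buffer, with both beads on one strand and the other digested by exonuclease. This is the decisive step, because the calculation is indirect and some proteins may not bridge. Confirm that the bare tether fits the model.

4. Check occupancy, since sparse binding also shrinks signals. Take koff from washout and kobs from binding at concentration c. Then kon = (kobs − koff)/c, and occupancy is c/(c + koff/kon).

5. Report compaction from the single strand at several forces, because tension suppresses it.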